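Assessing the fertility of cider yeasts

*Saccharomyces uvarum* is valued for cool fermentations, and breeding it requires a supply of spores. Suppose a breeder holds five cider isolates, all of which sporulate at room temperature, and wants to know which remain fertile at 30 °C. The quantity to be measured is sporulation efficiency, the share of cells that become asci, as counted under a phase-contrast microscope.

For this cold-tolerant species, 30 °C is close to the ceiling for sporulation, and that ceiling depends on how the cells are cultured. An isolate that barely sporulates in a shaken flask may convert most of its cells to asci on agar. The breeder should therefore try solid medium before rejecting an isolate or cooling the incubator.

Grow three colonies of each isolate overnight at 25 °C in separate 5 mL YPD cultures. Collect the cells gently, suspend them in 450 µL sterile water, and spread 150 µL onto 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Keep the plates at 30 °C for ten days, with matching plates at room temperature. Suspend some lawn in water and make two counts of at least 200 cells. Efficiency equals asci divided by the sum of asci and unsporulated cells. Tally four-spored asci separately.

Little is known about how widely the benefit extends, so run new isolates in liquid alongside and choose by tetrad yield. Agar should not be expected to rescue this species at 37 °C.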